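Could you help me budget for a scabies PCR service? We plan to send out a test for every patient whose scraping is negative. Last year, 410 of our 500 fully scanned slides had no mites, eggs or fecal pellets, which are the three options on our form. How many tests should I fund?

Ordinarily you would budget for 410, but some of those slides may have held diagnostic pieces of cut mites or hatched eggs. Ask whether your readers reliably counted them. If so, keep 410.

Otherwise, train readers with images and add separate categories for mite fragments (legs, mouthparts, body pieces) and shell fragments (split shells, halves, independently confirmed slivers or scraps). Reread retained slides or score upcoming ones, then multiply annual volume by the fraction negative in all five categories. Positives could rise by up to about half, but that figure is too uncertain to budget on.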